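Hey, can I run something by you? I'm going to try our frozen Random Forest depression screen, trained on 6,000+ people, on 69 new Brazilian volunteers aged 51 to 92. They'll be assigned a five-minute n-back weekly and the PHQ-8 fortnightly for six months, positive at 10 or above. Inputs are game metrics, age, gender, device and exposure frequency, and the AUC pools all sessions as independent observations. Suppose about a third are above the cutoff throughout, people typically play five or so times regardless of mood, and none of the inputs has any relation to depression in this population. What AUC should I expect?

The thing to trace is whether depression status has any route into the forest's score. Game metrics, demographics, device and exposure frequency go in, a fixed function turns them into a number, and that number is ranked against the PHQ-8 label. If the inputs carry no information about depression here, the score can't either, whatever the model learned from the original 6,000.

Pooling repeated sessions might look like a way to inflate the AUC, since each person contributes similar scores with the same label. But systematic inflation would need the model to learn who is who from these volunteers' labels, as happens when someone's sessions land in both training and test sets. Your model is frozen and the people are new, so that route is closed.

Most scheduled sessions also go missing, with only about five of 26 played. That could matter if mood determined who kept playing, particularly with exposure frequency as an input. You've stipulated that it doesn't, so the surviving sessions have no tilt in either direction.

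Pooling does overstate precision. Your roughly 345 sessions come from about 23 positive and 46 negative people. If scores are largely stable within a person, the AUC's standard error is roughly 0.07, whereas treating sessions as independent would suggest about 0.03.

So expect an AUC of about 0.50, with chance alone putting a single study roughly between 0.35 and 0.65. Get your confidence interval by resampling whole participants, because a fluke 0.60 could look convincing under the session-level calculation.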